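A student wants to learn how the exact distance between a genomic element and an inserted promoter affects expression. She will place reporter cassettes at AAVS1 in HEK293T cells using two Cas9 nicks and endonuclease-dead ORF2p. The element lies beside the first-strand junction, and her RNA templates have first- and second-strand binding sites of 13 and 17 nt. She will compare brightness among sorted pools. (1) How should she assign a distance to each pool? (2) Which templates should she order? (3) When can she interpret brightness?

(1) The usual approach takes distances from the construct map, but it assumes exact junctions. About half of her first-strand reads would carry indels despite sorting, so each pool would mix spacings. She needs sequence data.

(2) She should order both sites at 30 nt, which gives roughly 80% clean first-strand reads at similar efficiency with a 1.1 kb cassette and stable nickase. Using 50 nt reduces efficiency.

(3) She should sequence both junctions separately for every construct, and at any new locus, then compare only pools clean enough to resolve her spacings.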